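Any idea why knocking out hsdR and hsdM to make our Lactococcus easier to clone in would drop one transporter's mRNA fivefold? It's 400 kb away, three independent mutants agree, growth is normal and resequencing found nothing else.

My best bet is that the transporter's promoter responds to methylation. HsdM, with HsdS, methylates adenines at its recognition sites throughout the genome, so distance is no obstacle. Losing a methyl group in a promoter or operator could weaken polymerase binding or let a repressor bind better. Most sites have no effect on transcription, so a change in just one gene is plausible. The site could also sit at a regulator of the transporter. Three matching mutants and clean resequencing make a secondary mutation very unlikely.

The main alternative is a local effect of the deletion, which all three would share. It might alter expression of a neighboring regulator or remove a small RNA, and any marker left behind could drive transcription into adjacent genes. Check the flanking genes by RT-qPCR. If the mutants were grown with antibiotic and the parent without, repeat the comparison without it, at matched OD and with two reference genes.

The quickest discriminating test is to put hsdM back, making sure hsdS is still expressed, alongside an empty vector and a catalytically inactive hsdM. Rescue by only the active enzyme implicates methylation. No rescue, despite restored methylation, points to the deletion itself.

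To find the site, run PacBio or nanopore sequencing on native DNA from the parent and one mutant, and look for the lost motif within a few hundred bases of the transporter operon's start. If your resequencing used either platform, the raw data may already tell you. Then mutate the motif in a promoter reporter, sparing the core promoter elements, and see whether the difference between parent and mutant disappears. If there is no nearby site, use RNA-seq to look for an affected regulator.

For cloning, an in-frame deletion of hsdR alone is probably the better strain. It removes restriction while keeping methylation, so the transporter should stay normal if this explanation is right. Plasmids prepared from it will also be protected against that system when you move them into the parent. Keep the parent as your reference for expression work, since normal transporter levels would look high against the double mutant.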